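When can a band or peak be trusted to name its contents? In plant gene replacement, a PCR junction of the correct length may arise from introduced DNA that recombines with itself and integrates elsewhere. Counting such bands overestimates the plants that will pass on a true replacement.

In polymer enzymology, neutral and charged additions can shift a short chain in opposite directions on an ion-exchange column. Extended chains then emerge with the starting material and go uncounted. In each case, different molecules share one reading.

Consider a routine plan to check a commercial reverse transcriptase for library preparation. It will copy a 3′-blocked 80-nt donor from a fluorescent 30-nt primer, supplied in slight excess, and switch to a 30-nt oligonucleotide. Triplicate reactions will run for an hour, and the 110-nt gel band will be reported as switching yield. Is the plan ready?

The 110-nt band, like the junction and the peak, has only its position to identify it. Any error would follow the plant example, making a weak enzyme seem adequate.

With a group II intron enzyme, products of the expected length can come from jumps into or onto another blocked donor, and apparently from free primer starting at template ends. Whether this enzyme behaves similarly needs checking first. Add a lane without the switching oligonucleotide, and sequence the complete reaction's longer bands after amplification independent of that oligonucleotide. Use raw intensities if both checks show negligible side products. Otherwise, count only the share that continues from completed donor into oligonucleotide sequence.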